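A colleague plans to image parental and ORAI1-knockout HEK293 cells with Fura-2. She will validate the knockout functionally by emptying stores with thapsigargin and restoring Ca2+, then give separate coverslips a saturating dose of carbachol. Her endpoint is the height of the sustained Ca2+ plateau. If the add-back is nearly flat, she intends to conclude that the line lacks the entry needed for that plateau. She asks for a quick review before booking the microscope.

A flat add-back can mislead when the claim concerns repetitive spiking. HEK293 cells carrying dominant-negative ORAI pore mutants can lose the add-back signal and still oscillate in carbachol, although ORAI1-E106Q largely stops oscillations in HSG salivary cells. A claim that entry is fully blocked during oscillations therefore needs rundown matching that of cells in 5 µM Gd3+ or cells lacking all three ORAI isoforms.

Her endpoint, however, is the plateau. Holding cytosolic Ca2+ high against the pumps takes substantial entry through ORAI1, and the add-back readily reports entry on that scale. In ORAI1-knockout HEK293 cells, a nearly flat add-back correctly predicts that the plateau is lost. Whether any spikes remain has no bearing on her conclusion.

She should deplete both lines in Ca2+-free buffer, restore the same Ca2+ concentration, and compare the rises above baseline. She should then measure the sustained carbachol response over the same late window in each line. The plan is sound, and she can book the microscope.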